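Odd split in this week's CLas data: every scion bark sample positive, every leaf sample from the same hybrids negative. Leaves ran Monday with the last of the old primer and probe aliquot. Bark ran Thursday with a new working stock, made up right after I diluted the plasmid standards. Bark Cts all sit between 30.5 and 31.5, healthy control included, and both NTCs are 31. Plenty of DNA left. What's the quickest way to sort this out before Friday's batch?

Your new working stock is most likely contaminated with plasmid. A uniform Ct of 31, including the NTCs, points to a shared reagent, so Thursday's bark calls are invalid. The water or master mix could also be responsible.

Clean the bench and pipettes with 10% bleach followed by water, then set up one plate away from the standards, using filter tips and triplicates:

- Run NTCs with fresh primer and probe dilutions, unopened water and new master mix.
- Run more NTCs, swapping in Thursday's working stock, water and master mix one at a time.
- Test several bark and leaf extracts, the healthy control and a known positive with the fresh reagents, including your plant control assay.

If only one swap amplifies, discard that reagent and rerun all the bark DNA. If the fresh NTCs amplify too, suspect the concentrated stocks or pipettes. Repeat with borrowed pipettes, reorder the oligos, and hold Friday's batch until the blanks are clean. Re-extract only if the healthy control stays positive with clean NTCs.

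Monday's leaf negatives stand if their controls worked, but the background could be hiding weak bark positives. From now on, make single-use reagent aliquots before handling plasmid, and load standards last.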